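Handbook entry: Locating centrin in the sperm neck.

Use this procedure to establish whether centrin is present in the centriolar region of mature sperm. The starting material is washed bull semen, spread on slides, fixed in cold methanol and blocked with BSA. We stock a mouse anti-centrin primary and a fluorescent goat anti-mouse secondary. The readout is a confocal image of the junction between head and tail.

Ordinary indirect staining can mislead when the secondary binds unaided, as goat and donkey IgG commonly do near the centriole of mature Drosophila sperm. These samples are bovine, so that finding gives no reason to change reagents.

1. Apply the primary, wash, and add the stocked goat secondary, which amplifies the signal.
2. Process one slide without primary to reveal routine background.
3. Wash, counterstain and image both slides identically so that they are comparable.
4. Score primary-dependent neck staining as centrin, provided the primary is validated.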